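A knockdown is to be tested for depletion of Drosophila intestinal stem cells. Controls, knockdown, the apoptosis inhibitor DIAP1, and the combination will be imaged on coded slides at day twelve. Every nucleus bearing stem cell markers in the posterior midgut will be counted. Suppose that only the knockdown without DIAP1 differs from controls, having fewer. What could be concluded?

Observer bias is the familiar worry, but the slides are coded. A subtler one is that a rescuing treatment may change another trait that contributes to the readout, creating a false difference. DIAP1 can indeed enlarge these cells, and larger cells are more convoluted in any genotype. Claims about morphology therefore need a DIAP1-only baseline and shapes compared at similar sizes.

For enlargement to mislead, however, size must enter the measurement. Here a cell contributes one nucleus however broad or lobed it becomes, and the entire region is counted. Compare the counts per gut in the ordinary way, without size matching, and conclude that the knockdown probably removes stem cells through apoptosis.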